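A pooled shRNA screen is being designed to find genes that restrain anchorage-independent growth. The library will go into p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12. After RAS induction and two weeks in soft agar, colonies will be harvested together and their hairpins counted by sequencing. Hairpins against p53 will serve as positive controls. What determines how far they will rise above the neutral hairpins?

A hairpin's reads come from the cells that carry it, so its final share depends on how often those cells found colonies. Assume for simplicity that colonies are similar in size and recovered equally. Enrichment relative to neutral hairpins is then approximately k/c, where k and c are the colony-forming fractions of knockdown and control cells.

Under uninterrupted EGF, insulin and hydrocortisone, c is high despite intact p53, and k is only slightly higher. Enrichment should therefore be close to one, however deeply we sequence.

We need to lower c relative to k. Plating washed cells without the three supplements, with 10% serum and RAS induced, and restoring the supplements after three days gives such a gap in colony counts. That schedule is not proven superior side by side, and separate runs would confound it with cell batch and knockdown strength.

Before committing the library, plate one batch each of control and confirmed p53-knockdown cells under both schedules, on the same day and in triplicate, and estimate k/c from two-week counts. Failure of both calls for checking p53 function, knockdown, induction and viability. Plan the screen around the delay, retaining continuous supplements if they already separate the lines.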